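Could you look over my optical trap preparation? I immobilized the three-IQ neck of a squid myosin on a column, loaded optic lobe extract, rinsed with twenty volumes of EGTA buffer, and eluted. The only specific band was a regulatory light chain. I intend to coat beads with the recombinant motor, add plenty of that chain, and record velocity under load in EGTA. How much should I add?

Saturating with the eluted chain is customary, but your column reports only what withstands rinsing. Calmodulin might occupy two of those three sites during movement in EGTA yet leave no band.

Run matched columns in 1 mM calcium and 1 mM EGTA, including bait without IQ motifs. Whatever elutes, measure unloaded bead speed in EGTA while titrating calmodulin across 0–10 µM and the regulatory chain, individually and together. Surplus regulatory chain can slow movement, probably by displacing calmodulin. If you see that, just coexpress it, and trap with saturating calmodulin.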